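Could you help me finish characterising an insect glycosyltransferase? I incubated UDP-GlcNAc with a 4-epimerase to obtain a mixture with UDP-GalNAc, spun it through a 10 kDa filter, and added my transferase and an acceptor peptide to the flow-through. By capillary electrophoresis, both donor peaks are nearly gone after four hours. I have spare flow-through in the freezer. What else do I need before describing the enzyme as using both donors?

Your two donors were made interconvertible by an epimerase, and only a membrane separated that enzyme from your assay. If a trace got through, a transferase using only UDP-GalNAc would empty both peaks, because UDP-GlcNAc would keep replacing what was consumed.

Prepare flow-through the same way, since freezing may have altered your spare. Spike it with fresh UDP-GlcNAc and follow the ratio for four hours without transferase. The spike is essential, as an equilibrated mixture stays unchanged even with active epimerase. If UDP-GalNAc rises, remove the activity another way, confirm that the donors survived, and repeat the test.

Then rerun the transferase reaction, sampling early, and identify the sugar on the peptide. GlcNAc and GalNAc add the same mass, so use a separation that distinguishes them. Also offer each purified donor alone, with no epimerase ever added. Match donor loss to glycopeptide and UDP formation against a control without transferase.

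Claim both donors only if each gives its own product where interconversion is excluded. For now, you know at most that one or more is used.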